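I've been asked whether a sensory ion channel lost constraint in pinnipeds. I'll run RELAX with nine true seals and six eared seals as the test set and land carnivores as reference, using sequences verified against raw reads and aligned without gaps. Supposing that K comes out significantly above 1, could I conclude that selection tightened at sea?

Most people would suspect sequence errors, but verified, gapless sequences leave little room for those. My concern is that one number will speak for two separate groups. When parts that behave differently are measured together, a strong change in one can vanish among the rest. A kinase can remodel the few protein complexes it binds, for instance, while a measurement of all the complexes shows nothing.

My parts are the two families, forced to share one K. RELAX can go beyond dilution, because one family can drive significant intensification while the other is significantly relaxed. I could end up denying the very loss of constraint I was asked to find.

So I couldn't conclude that yet. I'll test each family, internal branches included, against the same explicit reference, leave the other unlabelled, and correct for multiple tests. If the K estimates agree in direction, the pooled result can stand. If they conflict, I'll report each family and make no claim about pinnipeds overall.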